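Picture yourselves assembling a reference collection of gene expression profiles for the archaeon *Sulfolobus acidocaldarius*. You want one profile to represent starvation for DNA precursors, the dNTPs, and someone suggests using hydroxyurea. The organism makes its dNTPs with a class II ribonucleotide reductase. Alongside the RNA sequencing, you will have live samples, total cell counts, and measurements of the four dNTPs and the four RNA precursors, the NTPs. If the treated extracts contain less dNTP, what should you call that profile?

Whatever name you choose, everyone who uses the collection will inherit it. So let's see what it takes to earn the word starvation.

In the related species *Sulfolobus solfataricus*, hydroxyurea does lower the dNTPs you extract. It also lowers the NTPs, and it kills cells. Divide by total NTPs, and you find dATP, dGTP and dTTP roughly doubled or tripled, with only dCTP down, by half at most. We can't assume that for our species, particularly as results differ between labs. But if it carries over, you could file a profile of injured cells under a shortage they never had. So you check.

First, find the smallest dose that slows replication, and keep an untreated partner culture. Second, when you harvest for sequencing, stain a sample with a dye that gets into damaged cells only, and count those that keep it out. Third, measure DNA content, since cells at different stages of the cycle can carry different pools. Fourth, get all eight nucleotides from the same extract.

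Now comes the step I most want you to remember. Sum the NTPs and divide by the intact cells you extracted. Did treatment change that number? If it didn't, NTPs are a fair stand-in for intact cells, and you compare each dNTP over that sum between cultures. If it did, put each dNTP over the intact cell count.

Why bother? Because a fraction has two ways to move. Lose NTPs and you seem to have gained dNTPs. Gain NTPs, as some human cancer lines do two- to threefold after methyl methanesulfonate, and you seem to have lost them.

Then make your call. If a dNTP has dropped hard per intact cell, suspect restricted supply and assay the reductase before naming the profile. If the pools have held or risen, or one has merely dipped, call it "hydroxyurea treatment" and find another condition to represent starvation.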